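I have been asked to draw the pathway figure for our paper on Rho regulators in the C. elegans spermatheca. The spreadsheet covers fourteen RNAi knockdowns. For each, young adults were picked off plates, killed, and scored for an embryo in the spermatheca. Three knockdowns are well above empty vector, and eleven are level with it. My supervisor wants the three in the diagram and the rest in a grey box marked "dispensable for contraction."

That grey box claims more than I know. These worms crawled until they died, and body movement might push embryos through a weak spermatheca. That explanation is untested, but a knockdown can count as normal and still fail most transits once immobilized. I can draw the three as candidates. For the eleven, I need movies of early ovulations in live worms held on agarose pads with beads, with failures compared against identically mounted controls. Any that fail more often get labeled "defective under immobilization." Until I have movies, the box will say "unresolved."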